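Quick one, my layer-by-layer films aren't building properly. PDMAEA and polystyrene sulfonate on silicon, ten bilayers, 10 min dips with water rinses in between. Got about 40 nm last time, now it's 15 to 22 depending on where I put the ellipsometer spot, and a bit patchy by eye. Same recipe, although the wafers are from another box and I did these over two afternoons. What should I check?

Check the wafer surface first, since patchiness usually means the first layer didn't take evenly. Ageing PDMAEA solution is a close second, and becomes my first choice if you reused last time's.

- Put a water drop on a freshly cleaned wafer. It should spread flat. If it doesn't, give it 5 minutes of oxygen plasma or 20 minutes of UV-ozone, rinse, and coat immediately. Measure the bare oxide too, as the new box may need a different baseline.
- Dissolve the PDMAEA just before dipping. It hydrolyses in water over hours to days, losing positive charge, so even the second afternoon's bath may have differed. Keep it around pH 4 to 5 to slow this, unless your recipe specifies otherwise. Mild acid only buys you days, so still make a fresh bath for each run.
- Do all ten bilayers in one session, which takes four to five hours. A film left wet overnight also hydrolyses, so if you must pause, blow it dry and desiccate it.
- Confirm the salt and pH in both baths, since less salt gives much thinner layers, and change the rinses often.

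To separate these, coat an old and a new wafer together in fresh solutions, measuring after five and ten bilayers. If only the new one is poor, it's the surface. If both reach 40 nm, it was the solution or the pause. If both stay patchy, prime with branched PEI at 1 mg/mL and start with PSS.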